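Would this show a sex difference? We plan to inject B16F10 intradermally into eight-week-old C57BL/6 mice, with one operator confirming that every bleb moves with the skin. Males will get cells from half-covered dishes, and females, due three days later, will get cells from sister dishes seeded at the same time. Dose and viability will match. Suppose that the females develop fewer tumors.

Best answer: Injection depth is the usual suspect, but your bleb check covers it. Look instead at which material has to wait, since time in holding can leave a lasting handicap. Yeast kept longer in slow continuous culture can later survive near-zero growth less well, for reasons still unknown.

Your sister dishes will spend their wait overgrowing. That reduces tumor formation, probably by pushing cells toward differentiation, so females would seem protected even if sex made no difference.

You couldn't conclude anything about sex from that design. Inject both sexes together from cultures that have stayed below 80% confluence at every passage. Check that the pellet is gray to white. Black may look right for melanoma, but it warns of overgrown, dendritic cells, and matching viability doesn't clear them. Throw that culture out and start from a new vial.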